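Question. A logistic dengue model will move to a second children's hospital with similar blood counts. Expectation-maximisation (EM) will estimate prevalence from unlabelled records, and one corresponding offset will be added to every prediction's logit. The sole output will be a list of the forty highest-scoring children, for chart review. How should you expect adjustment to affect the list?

Model answer. EM imposes the old hospital's case and non-case distributions, and fitted values tend to soak up faults in an imposed structure. Similarly, scattering fits overestimate the oil-water interface in sugar surfactant mixtures, probably because they omit a layer. Here site differences may well inflate the prevalence, and with it every probability.

To do harm, however, that error must reach something that depends on the probabilities' actual values. This list depends only on their order. Adding the same finite number to every logit preserves that order, whether the number is right or wrong.

Expect the same forty children in the same sequence. Produce the list as planned, with no need to measure prevalence for it.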